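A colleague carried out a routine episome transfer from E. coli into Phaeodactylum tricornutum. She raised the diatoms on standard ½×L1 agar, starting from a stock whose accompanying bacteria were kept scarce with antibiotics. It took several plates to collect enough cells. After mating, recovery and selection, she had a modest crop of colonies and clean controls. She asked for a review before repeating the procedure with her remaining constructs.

Colonies arise when recipients accept and maintain an episome, and their readiness depends partly on the agar they grew on. Her procedure is sound, but unsupplemented growth plates sacrifice yield. She should grow the next batch for four days at 18°C under lights on ½×L1 containing 5% LB. This approximately doubles both the harvest and the colonies per cell mated. Scarce bacteria do not cancel the advantage, though she should check microscopically for overgrowth. Because the evidence is slim, she should initially mate equal numbers from both media.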